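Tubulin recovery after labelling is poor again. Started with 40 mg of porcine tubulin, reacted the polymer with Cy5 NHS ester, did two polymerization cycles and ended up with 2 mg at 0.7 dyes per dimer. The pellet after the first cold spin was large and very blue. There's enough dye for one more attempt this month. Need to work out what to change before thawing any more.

The blue pellet puts my main loss at depolymerization. Most likely I overlabelled and aggregated the tubulin, since 0.7 only describes the survivors. Otherwise, the microtubules never fully disassembled.

If I kept the pellet, I'll Dounce it in fresh cold buffer, ice it for 30 minutes and respin. Blue supernatant that polymerizes means incomplete disassembly, while a stubborn pellet means aggregation.

Next time I'll halve the dye, use dry DMSO below 10% final, and quench after 30 minutes. I'll rinse away the glycerol cushion with warm buffer, then Dounce in ice-cold 50 mM potassium glutamate, 0.5 mM MgCl2, pH 7, for 30 minutes.

I'll pilot 5 mg first, saving every fraction and aiming for 15 to 25% recovery. If it still aggregates and my dye is unsulfonated, I'll order sulfo-Cy5.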